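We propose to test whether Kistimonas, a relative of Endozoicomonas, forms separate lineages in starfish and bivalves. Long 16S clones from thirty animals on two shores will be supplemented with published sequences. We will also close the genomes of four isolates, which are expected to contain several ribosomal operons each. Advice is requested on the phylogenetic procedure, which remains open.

Referee's response. Several operons per cell, read singly, leave room for variation inside a genome to pass as variation between organisms. Unequal recovery of those variants could give starfish and bivalves spuriously distinct lineages, or blur real ones.

This is a possibility to check in Kistimonas. In Endozoicomonas, divergent 16S paralogs do occur, and approximately a third of sequences may be of non-dominant types. Finish the genomes first, and see whether each one's copies stay together on a tree. If they part, use their recurring differences to classify new and published sequences alike, and analyze the types separately.

In either event, compare Bayesian, parsimony and likelihood trees, since even filtered Endozoicomonas data can leave about two-thirds of splits contested. Restrict host-specificity claims to clades that all three share, favouring those found on both shores.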